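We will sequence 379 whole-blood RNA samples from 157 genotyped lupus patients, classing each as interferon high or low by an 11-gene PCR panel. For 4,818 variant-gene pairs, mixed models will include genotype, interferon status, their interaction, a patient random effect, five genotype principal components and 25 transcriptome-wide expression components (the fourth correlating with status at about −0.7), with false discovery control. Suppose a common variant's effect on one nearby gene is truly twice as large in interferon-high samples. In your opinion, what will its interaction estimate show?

I picture a leukocyte in an interferon-high patient. It has been receiving the signal for hours or days, its STAT and IRF factors are active, and the variant makes twice its usual difference to the nearby gene. Once drawn, it could drift from that state if left alive for hours, but standard whole-blood RNA tubes lyse it and halt transcription within minutes. Assuming ordinary collection, both PCR and sequencing capture its circulating state.

I then wonder whether the fourth component subtracts the response I want. A correlation of −0.7 means it shares about half its variance with status, which makes the main effect of status less precise. But the cell is doing two separable things. It induces hundreds of genes whichever allele it carries, and it adjusts this one gene according to its allele. The component captures the shared programme. To absorb the interaction, it would have to track genotype differently within each interferon group, and one locally regulated gene among thousands contributes far too little for that. A variant controlling a broad downstream programme could do so, but nothing here suggests one. Even 25 components use few of the available degrees of freedom, and they should reduce noise.

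I therefore expect the interaction estimate to have the same sign as the baseline genotype effect and roughly the same size, with interferon-low as the reference. For example, slopes of 0.3 and 0.6 would give an interaction near 0.3. Whether it passes false discovery control depends on absolute effect size, allele frequency and noise, but the expression components should not erase it.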